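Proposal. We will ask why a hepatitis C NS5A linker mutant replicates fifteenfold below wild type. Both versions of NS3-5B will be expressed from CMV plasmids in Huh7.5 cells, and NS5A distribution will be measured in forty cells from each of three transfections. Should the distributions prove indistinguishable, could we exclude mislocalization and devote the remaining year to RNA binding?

Review. This design looks for the fault in a process while that process isn't running. Doing so removes unequal activity as a variable, but a defect that emerges only in operation will be invisible.

Here the missing process is RNA replication, and the risk is a false reassurance that redirects a year's work. The S225A mutant clusters near the nucleus during replication and from a T7 plasmid, yet reportedly looks normal from a CMV plasmid. That last evidence is thin, the discrepancy is unexplained, and laboratories differ, so check your own mutant. Your result would support only "no detectable difference in this expression system".

Please add replicon imaging at 72 to 96 hours. Because weak replication might itself alter the pattern, include two domain II mutants that are also down about fifteenfold, along with wild type and a polymerase-dead control. Verify the match at fixation by viral protein and by luciferase relative to its four-hour value. Clustering confined to your mutant would keep mislocalization a candidate, though it wouldn't prove that it causes the replication defect. Make the change of direction conditional on this experiment.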